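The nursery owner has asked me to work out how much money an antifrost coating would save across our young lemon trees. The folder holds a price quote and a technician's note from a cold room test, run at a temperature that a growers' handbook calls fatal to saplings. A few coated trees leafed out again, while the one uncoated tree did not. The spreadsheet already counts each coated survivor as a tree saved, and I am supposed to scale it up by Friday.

Savings depend on coated survival minus uncoated survival, and this spreadsheet has set the second number to zero. I need to check that cell before multiplying anything.

After n deaths and no survivors, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). Our single tree gives 95%. I will trace the handbook's source, but it could be equally thin. If uncoated trees survive anywhere near that limit, the saving vanishes and we are left paying for the coating.

On Friday I will therefore present the raw counts, explain that they cannot show whether the coating works, and display the returns across a range of uncoated survival rates.

I will also price a randomized test with both groups chilled together. Taking p as average survival and d as the gain, each group needs around 16p(1 − p)/d² + 2/d trees for 80% power at two-sided 5% significance. A rise from 40% to 90% calls for nineteen apiece. We should inspect under the bark in both groups too, since a leafy tree may be unsaleable.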